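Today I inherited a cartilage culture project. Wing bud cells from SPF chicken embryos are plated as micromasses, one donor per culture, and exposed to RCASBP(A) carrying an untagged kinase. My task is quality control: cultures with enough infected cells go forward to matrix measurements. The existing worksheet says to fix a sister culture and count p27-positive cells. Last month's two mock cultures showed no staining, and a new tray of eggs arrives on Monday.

That worksheet could pass a poorly infected culture. Chicken cells can make p27 from endogenous proviruses despite SPF certification, and donors from one flock differ. Last month's mocks tell me nothing certain about Monday's embryos. The evidence comes from heads, so I do not know the frequency in wing cells, but I can look by staining mocks from each donor.

I need a marker that belongs to the vector. Its envelope is subgroup A and the endogenous loci are E, so I will count cells labelled by anti-A envelope antiserum. I will fix in paraformaldehyde, incubate overnight at 4°C starting at 1:5000, and detect with fluorescent anti-chicken IgY.

The antiserum has little published support, and those conditions are for sections, so I will titrate on infected and mock cultures. A secondary-only well will check for embryonic IgY. Any Gag-positive mock should be envelope-negative. My fallback is an in situ probe against subgroup-specific gp85 regions.

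Cultures will pass on their envelope-positive fraction, with kinase expression checked separately.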